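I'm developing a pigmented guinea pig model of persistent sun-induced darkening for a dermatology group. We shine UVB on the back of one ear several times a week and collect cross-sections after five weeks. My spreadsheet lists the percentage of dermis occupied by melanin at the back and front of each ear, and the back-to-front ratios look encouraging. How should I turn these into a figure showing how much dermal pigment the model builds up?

Build the figure around a comparison with sham-exposed guinea pigs. A high back-to-front ratio can reflect a paler front as well as a darker back. In C57BL/6J mouse ears, dermal pigment can decline on the side away from the lamp, leaving the total close to normal. Support for that is limited to one laboratory, and guinea pigs may differ, so test whether your front face holds steady.

Prepare matched sham and irradiated ears in the same staining batch, with a common threshold. Outline each face's dermis apart from its epidermis. Alongside your percentages, record pigment area per millimeter of ear length, which is summable and is not diluted by thickening. Average within animals.

Draw three panels showing treated mean divided by sham mean, with confidence intervals: back, front, and back plus front. Make an equivalent epidermal set.

A front value below one means your within-ear ratio exaggerates the response. Only a rise in the summed panel supports net dermal buildup. Until you have shams, label your figure as asymmetry between faces.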